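A control DNA strand is meant to show how immune cells respond when their receptor is left unblocked. Yet the usual control for the blocker IRS661 can itself suppress interferon release at high doses, so the blocker looks weak beside it.

A conditional knockout mouse should likewise be normal until the enzyme Cre removes the gene. In one Atf4 line, the DNA inserted to permit removal already disrupts splicing, leaving Cre nothing to abolish. In each case, the comparator has moved in the treatment's direction and narrowed the gap.

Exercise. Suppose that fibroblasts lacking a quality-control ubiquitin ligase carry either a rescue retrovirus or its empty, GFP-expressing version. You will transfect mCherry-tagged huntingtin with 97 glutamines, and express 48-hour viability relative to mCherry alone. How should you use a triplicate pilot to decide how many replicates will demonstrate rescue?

Solution. The mCherry wells correspond to the control strand, and the "empty" vector to the supposedly silent insertion. Proteostasis-deficient cells carrying such a vector can be killed by a fluorescent tag that rescued cells tolerate. Imagine both lines scoring 0.8 against mCherry, while mCherry halves survival in the knockout alone. Overall viabilities would be 0.4 and 0.8, yet the pilot would suggest no rescue worth pursuing.

Add reagent-only and non-expanded huntingtin wells to both lines. Divide every construct, mCherry included, by its line's reagent-only viability. Unless mCherry comes out near one in both, calculate your sample size from the difference and scatter of these reagent-normalised values.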